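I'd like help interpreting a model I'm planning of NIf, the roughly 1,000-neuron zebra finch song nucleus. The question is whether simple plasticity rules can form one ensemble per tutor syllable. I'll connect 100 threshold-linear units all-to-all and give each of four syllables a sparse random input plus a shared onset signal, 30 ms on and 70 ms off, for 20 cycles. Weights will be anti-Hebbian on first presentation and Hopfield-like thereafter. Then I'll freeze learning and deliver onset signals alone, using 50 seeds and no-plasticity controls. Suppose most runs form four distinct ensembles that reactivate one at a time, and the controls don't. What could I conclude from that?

You could conclude that these simple plasticity rules are sufficient, in your model, to form one ensemble per tutor syllable and to store the ensembles so that a nonspecific onset signal reactivates them individually. That answers the question you set.

The frozen test is what makes the result convincing. With syllable inputs removed and learning stopped, the identity of each ensemble must be held in the recurrent weights. The failure of the no-plasticity controls shows that the initial connectivity and onset drive do not produce this structure by themselves, and 50 seeds show that it does not depend on a lucky initialization. Report the fraction of successful runs and how closely each reactivated ensemble matches its syllable's training pattern.

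Using 100 units for a nucleus of about 1,000 could change how many cycles learning takes, since summed recurrent input depends on network size and weight scaling. That would matter if you were equating 20 cycles with a bird's tutoring requirement, but your claim concerns whether ensembles form. Four sparse patterns are a light load for 100 units, and a larger network with suitably scaled weights should generally separate them at least as easily. The reduced size leaves your conclusion intact.

You can therefore present anti-Hebbian learning followed by Hopfield-like learning as a workable candidate mechanism for NIf, with the prediction that tutoring produces distinct syllable-specific groups of neurons that later reactivate one at a time.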